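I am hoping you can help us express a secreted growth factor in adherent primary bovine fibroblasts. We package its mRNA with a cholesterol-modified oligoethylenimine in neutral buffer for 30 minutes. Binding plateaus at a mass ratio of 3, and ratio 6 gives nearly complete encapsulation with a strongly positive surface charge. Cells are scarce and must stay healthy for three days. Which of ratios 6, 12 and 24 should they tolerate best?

Measure the particle diameter at ratio 6 after the 30-minute incubation before you spend any cells. Run 12 and 24 alongside it by light scattering, preferably in both buffer and fibroblast medium.

Ratio 6 looks safest by polymer mass, but lipid-bearing polycations can aggregate at twice their binding threshold. Neither full encapsulation nor a potential beyond +40 mV excludes this. If it is micron-sized and the others are small, it may give the most expression and the worst survival, probably because it settles onto the cells.

In that event, use one small plate to compare the three ratios at equal RNA dose, plus ratio 6 prepared at pH 5.4. Add controls receiving only buffer or only polymer. If acidic preparation reduces both diameter and cell loss, aggregation is a likely contributor.

Select a dispersed formulation by day-three health and active growth factor yield, trying more polymer before acidic mixing. The supporting evidence comes from cancer lines and a single carrier, so watch your polymer-only wells for greater sensitivity in primary cells.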